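When you induce urothelial cancer in mice with N-butyl-N-(4-hydroxybutyl) nitrosamine (BBN), you usually expect bladder tumors and blame early decline on toxicity or poor drinking. Female BALB/c mice on standard chow instead develop mainly invasive carcinoma of the renal pelvis or ureter. After 17–20 weeks of 0.05% BBN in drinking water, started at 6–7 weeks of age, expect upper tract cancer in more than four-fifths of evaluable mice and bladder cancer in under a fifth. Bladder-only histology misses most of the cancers.

These females lose weight severely despite drinking normally, and they die earlier than BALB/c males or C57BL/6J mice of either sex. Upper tract cancer is the likely reason, although nonmalignant obstruction or toxicity could explain some deaths.

Diet can change the tumor site. Purified AIN-93G without added alanine, started a week before BBN, cuts upper tract cancer to roughly none at 17 weeks and prevents the severe weight loss, while bladder cancer occurs in nearly half. This diet also shifts gut bacteria and lowers inflammatory gene expression in the upper tract. Those changes may contribute to the protection, but neither their role nor the responsible ingredient is established.

Whatever the mechanism, plan the work as follows.

1. Choose strain and sex by target site. Use BALB/c females for upper tract cancer and C57BL/6J males for bladder cancer.
2. Fix and record the diet. Keep standard chow if you want upper tract tumors.
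3. Run a small pilot with your own BALB/c females and chow, tracking weight and water intake. Expect to lose up to about a third to unexpected death.
4. At decline, death or week 17, section both renal pelves, both entire ureters and the bladder, because tumors are often on one side only. Include mice found dead. For any you cannot examine, report incidence as a range, counting them first as tumor-free and then as tumor-bearing.

The upper tract pattern holds for Japan SLC BALB/c females on Oriental Yeast MF chow. Whether it extends to other suppliers, facilities, chows or doses isn't established. The usual focus on the bladder is still right for BALB/c and C57BL/6J males over this period, which is too short for C57BL/6J females to develop tumors at either site.

Let the pilot decide your next step. If mice stay healthy and free of upper tract tumors, review diet, supplier and BBN intake. If they decline without these tumors, look for another cause. If declining mice have invasive upper tract cancer, run the experiment as an upper tract model, or switch to C57BL/6J males if you need bladder cancer.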